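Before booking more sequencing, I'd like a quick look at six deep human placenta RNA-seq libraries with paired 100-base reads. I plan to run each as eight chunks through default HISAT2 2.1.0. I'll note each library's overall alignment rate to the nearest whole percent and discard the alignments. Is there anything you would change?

Your plan suits its purpose. Aligning in chunks becomes a problem when conclusions rest on which reads map uniquely, because HISAT2 then labels some otherwise ambiguous reads as unique. You are keeping only the overall rate, which moves by under 0.1 percentage point for this kind of data, far below the precision you need.

Run the eight chunks with the default settings. For each library, add up the aligned reads, divide by the total input reads and multiply by 100. Use those percentages to make your booking.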